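Can a cell drop out of a count without going anywhere? Microglia, the brain's immune cells, are usually selected by a surface protein, CD11b. In mice that develop without a certain actin regulator, some lose much of that protein, for unknown reasons, so routine selection risks discarding the most altered cells.

In cultured inner ear tissue, heavy doses of cisplatin nearly erase the protein used to recognise hair cells, probably by blocking protein synthesis. The cells look lost, although their bundles and nuclei remain. In both cases, the condition under study removes the identifying label.

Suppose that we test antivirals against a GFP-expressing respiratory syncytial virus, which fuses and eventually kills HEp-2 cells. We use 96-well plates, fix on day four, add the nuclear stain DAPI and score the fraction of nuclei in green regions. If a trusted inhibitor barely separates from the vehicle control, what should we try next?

This score also relies on cells keeping a label while being harmed, so the worst affected may go unrecognised. GFP corresponds to the two vanishing proteins, and clustered nuclei to the surviving bundles. Vehicle wells, where infection runs furthest, would lose most signal, making the inhibitor look weak.

For this virus, that is a suspicion. With mouse hepatitis virus in L929 cells, dying cells do rapidly lose GFP, leaving some fused masses, or syncytia, attached but dark. Unlike the hair cells, they cannot be expected to brighten after a drug washout.

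Run a time course with GFP, brightfield and a death marker, then fix at or just before the GFP peak. Find syncytia as clusters of nuclei using DAPI alone, and overlay GFP to see whether any are dark. Report syncytia, GFP area and cell number together.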